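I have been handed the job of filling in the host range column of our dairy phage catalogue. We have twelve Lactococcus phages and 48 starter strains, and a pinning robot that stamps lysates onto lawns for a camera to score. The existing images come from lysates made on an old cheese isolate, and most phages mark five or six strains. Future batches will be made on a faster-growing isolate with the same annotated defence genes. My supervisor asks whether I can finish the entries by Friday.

I could copy the old scores across, but each describes a phage as made by the old isolate. Changing the producer can move a spot range severalfold. A phage marking a tenth of a panel could even mark seven tenths, or it might stay put.

Do the matching defence genes help me? Hardly. The suspected cause is DNA methylation acquired in the last host, which protects against restriction. Annotation won't tell me which methylases are active, and ordinary sequencing won't show the marks. Even purified particles with identical genomes could behave differently.

So I need to do the following.

1. I'll plaque-purify each phage, grow it on both isolates and give each combination its own catalogue row.
2. I'll match titres and pin the stocks side by side in triplicate, scoring zones as clear, turbid or absent.
3. I'll calculate Dice similarity, 2c/(a+b), where a and b count the strains each stock inhibits and c counts those shared. Differences can be assigned to genotype only among stocks from one producer.
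4. For phages unfinished by Friday, I'll estimate the shift from completed pairs, since one isolate may generally give broader stocks. Without any pairs, I'll enter a provisional interval spanning severalfold change either way.
5. Where stocks disagree, I'll retest after gradient purification to exclude soluble inhibitors, and sequence both for mutations and contaminating prophages.

The camera can't tell clearing from replication, so I also need dilution plates. Efficiency of plating is the titre on the test strain divided by that on a common reference. Then I'll passage each stock through the other isolate. If the range follows the latest host, the effect is reversible and non-genetic. Methylation remains unproven until I compare modifications in the native DNA.

The evidence on size is thin, so I have no multiplier to borrow. I expect little movement on strains lacking the receptor.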